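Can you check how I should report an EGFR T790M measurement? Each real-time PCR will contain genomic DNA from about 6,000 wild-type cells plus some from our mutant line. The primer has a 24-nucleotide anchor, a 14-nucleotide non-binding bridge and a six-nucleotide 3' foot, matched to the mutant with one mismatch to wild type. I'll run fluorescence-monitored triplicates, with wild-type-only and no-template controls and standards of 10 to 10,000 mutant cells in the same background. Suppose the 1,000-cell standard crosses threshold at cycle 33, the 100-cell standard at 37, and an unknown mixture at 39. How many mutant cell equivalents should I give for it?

The detail to look at is the single mismatch that must distinguish a few dozen mutant templates from roughly 12,000 wild-type EGFR copies. If the primer extended on wild type often enough, that signal would set a ceiling on the threshold cycle, and a late value such as 39 would overstate the mutant content.

For that to matter here, wild-type priming would have to contribute something like ten or more mutant cell equivalents, or roughly one per thousand wild-type copies. Your primer is built to do better than that. The anchor finds the locus, but extension depends on a six-base foot held apart from it by the bridge. Such a short duplex is barely stable even when perfectly matched, so one mismatch suppresses priming very strongly.

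Your numbers also give no hint of interference. Appreciable background would squeeze the standards together at the low end, whereas yours are four cycles apart for a tenfold dilution, compared with 3.3 for perfect doubling. The standards contain the same wild-type DNA as the unknown, and your 10-cell standard and wild-type-only control already cover the range below it. I would expect the former near cycle 41 and the latter well after that or undetected. Late cycles are normal for this design because the short foot primes infrequently on the original template.

You can therefore interpolate on the log scale. The unknown is two cycles later than the 100-cell standard, which is half a log at four cycles per decade, giving 100 × 10^(−0.5), or about 32.

Report it as approximately 30 mutant cell equivalents per reaction, or about 0.5% of the cells in a background of 6,000 wild-type cells. Take the final value and interval from the full standard curve and your triplicates. As a rough guide, half a cycle either way corresponds to 24 to 42 cell equivalents.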